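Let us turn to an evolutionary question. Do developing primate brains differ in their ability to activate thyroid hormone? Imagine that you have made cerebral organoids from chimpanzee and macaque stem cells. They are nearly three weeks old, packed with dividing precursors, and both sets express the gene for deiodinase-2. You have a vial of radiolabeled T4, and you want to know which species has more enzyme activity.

Ordinarily you would feed living cultures the tracer and sample their medium, but that detects only T3 that survives and escapes. Young organoids can look negative despite active enzyme, perhaps because precursors keep their product. That explanation is untested, and you should compare both readouts in each species.

To measure capacity, sonicate the tissue. Start with tracer, 1–2 nM T4, and 20 mM dithiothreitol, plus 10 nM unlabeled T3 as a decoy for deiodinase-3. Allow 1–3 hours at 37°C, extract everything with methanol, then separate and count the T3.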